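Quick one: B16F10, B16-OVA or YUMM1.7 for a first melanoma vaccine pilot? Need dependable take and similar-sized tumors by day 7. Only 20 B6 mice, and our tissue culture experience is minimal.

I'd use B16F10. It's easy to grow, takes reliably in B6 mice and has established antigens in TRP-2 and gp100. It is hard to treat, though, so a modest growth delay counts as a result.

Choose B16-OVA if you're testing a delivery platform or adjuvant and can use ovalbumin, since responses are easy to measure, but expression can drift and take can vary. YUMM1.7 grows well and suits Braf-driven biology, but offers few defined vaccine targets.

Get an early-passage, mycoplasma-negative vial, grow it in DMEM with 10% FBS and freeze backups. Split about 1:10 every two or three days, always before 80% confluence, and harvest at 50 to 70%, because overgrown cells take poorly. Expect a gray to white pellet. If it turns black, suspect overgrowth and thaw a backup, even if viability is high. Wash twice, keep on ice and inject 2 x 10^5 cells in 100 µL PBS subcutaneously into a shaved flank within an hour, remixing before each syringe. Expect small, palpable tumors around day 7. If you need caliper measurements by then, use 5 x 10^5, accepting a shorter treatment window.

Spend four mice rehearsing the implant, then run two groups of eight, vaccine versus adjuvant alone. Have one person inject them all and, for a therapeutic vaccine, randomize by tumor size before dosing. Controls often reach endpoint within three weeks, so plan boosts accordingly.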